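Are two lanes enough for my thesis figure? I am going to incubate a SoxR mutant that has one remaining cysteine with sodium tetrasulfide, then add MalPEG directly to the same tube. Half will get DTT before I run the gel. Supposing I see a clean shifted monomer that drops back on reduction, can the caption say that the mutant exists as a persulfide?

You need a third lane, drawn from the tube before MalPEG goes in. Single-cysteine SoxR treated with polysulfide gives just the pattern you describe, even when the unlabeled material runs entirely as a dimer. Load the three samples side by side, skip the boiling, and keep reductant out of the loading buffer.

Your caption would be right if MalPEG merely protects persulfides from crosslinking on their way into the gel. It would be wrong if the reagent takes apart a sulfur bridge, or if the tetrasulfide still in your tube opens a disulfide whose halves then get tagged.

Should you find a dimer that labeling removes, desalt and repeat, including a PEG-free sample with N-ethylmaleimide in its loading buffer. A dimer that outlasts both precautions and still gives way to MalPEG makes the unlabeled lane your working estimate of crosslinking. One that the quench eliminates needs acid-quenched intact LC-MS before you claim it was there beforehand.

With only your two lanes, write: "Treatment yields a DTT-cleavable PEG adduct, compatible with a persulfide or a labile sulfur bridge."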